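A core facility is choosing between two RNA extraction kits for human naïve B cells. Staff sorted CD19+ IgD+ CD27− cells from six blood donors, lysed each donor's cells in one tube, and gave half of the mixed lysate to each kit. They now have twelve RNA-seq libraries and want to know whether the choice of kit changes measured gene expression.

Sorted RNA is a mixture, so expression equals (1 − f)N + fM, where N and M are naïve and memory expression and f is the memory share of RNA. With N and M fixed, two samples differ by (f₁ − f₂)(M − N). Patient groups can differ in f, which is why comparing them calls for receptor mutation counts.

Here both halves share one lysate, so that term is zero. Run the usual donor-paired comparison without extra gates. Reports of gate purity are mixed, so check receptors if you later compare donor groups.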